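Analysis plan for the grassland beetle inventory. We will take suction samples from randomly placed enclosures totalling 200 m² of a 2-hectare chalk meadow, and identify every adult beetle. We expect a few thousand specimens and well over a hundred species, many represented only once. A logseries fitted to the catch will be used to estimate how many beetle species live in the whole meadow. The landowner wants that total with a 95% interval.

The interval will use the area-based variance. When 1% of a species-rich area is sampled, the real standard error is about three to five times that given by Fisher's 1943 variance, even if abundances are exactly logseries. The area-based variance restores about 95% coverage under that model.

With s species, n beetles, a = 200 m² and A = 20,000 m², we will solve s = α ln(1 + n/α) for α. We will then calculate ω = aα/n, the total S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω). These give:

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

To check this approximation, we will simulate and refit about 1,000 samples from the fitted model, adopting the simulated interval if their spread exceeds our standard error.

Coverage is unproven for clumped populations, which beetles may form. We will therefore report S ± 1.96√Var(S) as conditional on a logseries holding across the meadow.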